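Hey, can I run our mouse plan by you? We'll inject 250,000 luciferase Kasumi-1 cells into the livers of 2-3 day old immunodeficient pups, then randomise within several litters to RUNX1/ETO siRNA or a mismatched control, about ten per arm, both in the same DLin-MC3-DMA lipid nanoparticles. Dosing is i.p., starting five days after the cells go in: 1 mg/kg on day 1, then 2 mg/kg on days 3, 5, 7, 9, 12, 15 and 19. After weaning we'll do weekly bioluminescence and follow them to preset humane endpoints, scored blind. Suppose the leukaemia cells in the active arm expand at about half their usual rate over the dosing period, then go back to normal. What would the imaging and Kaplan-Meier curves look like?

A pup receives its first dose at seven or eight days old. It experiences a few minutes of separation, cooling and a needle, then returns to nurse while the lipid distributes over the following hours. Eight such episodes could slow its growth. To distort survival, however, the harm would have to differ between arms or kill pups before leukaemia does. These doses are modest for MC3 particles, and control littermates receive the same lipid and handling, so neither is likely.

A leukaemia cell has five days to settle before meeting siRNA. Doses every two to four days then renew the knockdown, which fades after the last injection. Roughly 19 days at half speed costs the population nine or ten days of growth. Dosing ends at about 26 days old, so most imaging observes cells that have already recovered.

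The active arm should therefore be dimmer at the first scan, with the gap widening until dosing ends and the curves then running parallel on a log scale. An illustrative doubling time of three to five days gives a roughly fourfold to ninefold gap. The Kaplan-Meier curves should have similar shapes, with the active arm shifted roughly nine or ten days later and no cured plateau among engrafted mice.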